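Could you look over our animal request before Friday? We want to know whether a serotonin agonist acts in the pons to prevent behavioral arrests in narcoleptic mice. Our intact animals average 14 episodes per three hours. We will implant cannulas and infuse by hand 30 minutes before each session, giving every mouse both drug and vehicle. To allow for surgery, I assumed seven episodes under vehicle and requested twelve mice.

Rebuild the request around 0.7 episodes, or 5% of baseline, and also check 2% and 10%. Unlike intraperitoneal saline, a pontine implant plus vehicle infusion can remove almost every arrest, leaving your agonist little to prevent. Twelve mice might show a severalfold rise, whereas a halving would need about seventy.

Because that estimate rests on limited evidence, request a pilot first, counting episodes preoperatively, after healing and after vehicle. Try longer recovery or palatable food, both unproven, and commit to the prevention experiment only once measured vehicle counts support it.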